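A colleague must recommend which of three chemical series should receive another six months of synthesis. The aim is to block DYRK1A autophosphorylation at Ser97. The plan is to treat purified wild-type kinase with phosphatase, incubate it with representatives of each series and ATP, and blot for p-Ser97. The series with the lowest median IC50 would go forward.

This plan cannot rank the series. Ser97 is phosphorylated during folding, and mature wild type regains essentially no phosphate there after stripping, so even the vehicle control would stay at baseline. Cold-expressed wild type fails too.

Use Y319E expressed for 24 hours at 6 °C, which does gain p-Ser97 with ATP. Fit dose-response curves to (compound − no ATP)/(vehicle − no ATP), and regard the potencies as provisional. Commit the synthesis budget to the best series whose hits also inhibit wild type when added before cell-free translation or before induction in cells.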